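When does a negative test mean that something is missing? Proteins with lipid anchors normally move from water into detergent. Once aggregated, some stay behind and seem anchorless, probably because the lipid is buried. Unfolding them restores the movement.

Likewise, the membrane protein mouse TMC1 can reach the cell surface yet take up little of a label for external lysines, probably because those lysines are inaccessible or tied up. Both tests need their chemical handle to be free.

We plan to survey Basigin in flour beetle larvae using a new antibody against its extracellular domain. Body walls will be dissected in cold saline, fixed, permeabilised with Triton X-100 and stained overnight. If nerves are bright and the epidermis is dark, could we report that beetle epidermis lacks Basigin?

This claim also rests on one handle, offered only after crosslinking. If the epitope becomes unavailable, like the lipid or lysines, we would mistake a staining failure for tissue specificity.

In Drosophila, fixing before applying rat anti-Basigin loses epidermal staining while neurons stay bright, for unknown reasons. In beetles this is only a suspicion, but nerves cannot dispel it. Test it by changing the staining order.

1. Incubate live body walls with primary for 15 minutes, trying 1:100 in detergent-free saline.
2. Rinse, then fix in 4% paraformaldehyde for 18 minutes.
3. Run fixed-first and no-primary samples alongside.
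4. Try each order with Triton and with Tween-20, which the fly antibody reportedly requires.
5. Image identically, and confirm either outcome independently before reporting it.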